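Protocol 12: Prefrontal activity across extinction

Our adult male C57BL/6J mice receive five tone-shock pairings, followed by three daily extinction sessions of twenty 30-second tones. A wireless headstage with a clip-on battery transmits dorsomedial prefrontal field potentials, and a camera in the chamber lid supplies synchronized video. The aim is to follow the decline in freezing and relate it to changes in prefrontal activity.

Complete steps 1 to 3 before booking cohort surgeries. Mice that prop the headstage on the floor or wall look alike whether resting or freezing, even on careful replay, and this can hide extinction.

1. Minimize the total mass, cement and battery included, and mount it low and centrally to ease neck strain. Evidence is sparse, so no weight can be assumed safe.
2. Record habituated, unshocked mice with and without the headstage for the duration of all twenty trials. Use a side camera, because the lid camera can miss lowered noses and tilted heads.
3. Compare walking, stillness, and propping. Reject any setup that causes propping or increases stillness beyond normal daily differences. Retest with lighter parts or a counterbalanced tether and commutator, since rescoring cannot repair the problem.
4. When posture is normal, set the motion threshold and confirm that conditioned tones raise immobility from a low baseline. Report unclear time, and check that extinction holds whichever way it is classed.
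5. If unclear time remains substantial, take the extinction curve from unequipped mice run on this protocol. Analyze the recorded mice by tone versus baseline, because their freezing bouts cannot be identified.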